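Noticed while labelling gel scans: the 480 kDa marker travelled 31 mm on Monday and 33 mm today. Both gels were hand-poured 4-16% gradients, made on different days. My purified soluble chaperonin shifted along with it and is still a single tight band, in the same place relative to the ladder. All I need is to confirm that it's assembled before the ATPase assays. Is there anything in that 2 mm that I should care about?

No, 2 mm is ordinary variation between hand-poured gradients. Your chaperonin moved with the ladder and remains one tight band, so provided that is the expected position for the oligomer, it's assembled. Go ahead with the ATPase assays.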